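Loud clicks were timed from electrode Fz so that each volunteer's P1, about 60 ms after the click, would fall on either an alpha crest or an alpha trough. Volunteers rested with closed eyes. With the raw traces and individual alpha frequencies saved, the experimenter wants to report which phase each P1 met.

A quick zero-phase analysis could wrongly suggest that targeting failed. The filtered conditions are approximately E + A and E − A, where A is alpha and E is evoked activity. Later activity probably leaks backward, enlarging E until phases correctly opposite at onset nearly coincide at P1.

Therefore, exclude later samples. Fourier transform raw data ending at P1, zero negative frequencies, double positive ones, multiply by a causal band-pass response (0.75–1.25 times alpha frequency), invert, and read the final angle. Expect nearly opposite means, largely reflecting prestimulus alpha. Judge targeting at onset.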